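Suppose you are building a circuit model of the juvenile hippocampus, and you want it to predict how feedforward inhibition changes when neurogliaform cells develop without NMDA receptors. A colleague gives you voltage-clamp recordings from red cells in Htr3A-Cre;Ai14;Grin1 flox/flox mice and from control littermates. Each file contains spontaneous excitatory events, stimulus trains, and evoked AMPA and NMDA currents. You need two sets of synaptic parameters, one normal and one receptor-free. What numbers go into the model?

A red cell tells you that Cre switched on the reporter, but it may still have working NMDA receptors. With this BAC driver, expect only about a quarter of labeled neurogliaform cells to lack synaptic NMDA current, and about half to keep NMDA/AMPA ratios above 1. Average them all, and your model inherits perhaps half the real change.

So sort before you fit. For each cell, divide the NMDA peak at +50 mV by the AMPA peak at −70 mV. Draw a line at the bottom of the range for controls of the same age and lineage, and plot every parameter against that ratio.

Fit your receptor-free set only to cells with no NMDA current. Look at the raw amplitude, because enlarged AMPA currents also pull ratios down. Other cells below the line form a partial-loss set. Those above it are your within-slice controls, and if they also differ from wild type, your model may need a network change.

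Those fractions rest on limited evidence, so count them in your own files, and count again for any new driver.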